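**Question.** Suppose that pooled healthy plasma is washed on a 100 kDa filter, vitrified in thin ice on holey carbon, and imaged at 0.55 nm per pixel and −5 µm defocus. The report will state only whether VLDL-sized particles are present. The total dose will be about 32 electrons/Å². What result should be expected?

**Model answer.** Beam damage is unlikely to erase such large features at this modest dose.

The sample is crowded, however, and projection lays dissolved molecules over every particle. This misleads when a conclusion relies on seeing the small ones. Washed retentate holds enough protein to make LDL only putative, and a 35 nm column, which cleans the image, depletes LDL as well.

But this report concerns only the presence of VLDL, which is large enough to remain discernible. Hidden LDL cannot change that answer.

Expect a positive result: filled spheres of roughly 30–80 nm, without a bilayer, on a grainy background. An occasional vesicle near 50 nm may appear, distinguished by its bilayer. Use the filtered sample as planned, accept the granularity as normal, and report VLDL-sized particles as present on seeing those spheres.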